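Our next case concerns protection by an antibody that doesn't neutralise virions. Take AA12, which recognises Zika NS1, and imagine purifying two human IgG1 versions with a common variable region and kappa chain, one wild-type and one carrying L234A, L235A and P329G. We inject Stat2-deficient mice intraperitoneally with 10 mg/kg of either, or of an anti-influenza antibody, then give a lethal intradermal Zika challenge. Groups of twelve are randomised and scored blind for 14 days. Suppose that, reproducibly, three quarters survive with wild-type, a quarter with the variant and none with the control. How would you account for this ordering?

I start with where the antibody can act. NS1 is secreted and displayed on infected cells but absent from virions, so protection must come after entry.

The LALA-PG comparison was developed for human IgG1 and relies on the substitutions removing Fc-gamma receptor and C1q binding while sparing antigen recognition and half-life. Could they weaken NS1 binding here? They lie in the lower hinge and CH2, far from the identical binding sites, and largely spare FcRn recycling. At 10 mg/kg, a substantial affinity loss would probably be needed to explain this gap, and I see no reason for one.

The comparison also requires a host that can use the wild-type Fc. Human IgG1 engages mouse Fc-gamma receptors well, and Stat2 deficiency impairs interferon signalling while leaving phagocytes and complement available.

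I therefore read the ordering straightforwardly. Most protection depends on Fc effector functions, probably clearance of NS1-bearing infected cells, which explains nine survivors against three. The variant's reproducible advantage over the control suggests a smaller Fc-independent benefit, plausibly from blocking harmful activities of secreted NS1. These data don't separate Fc receptor from complement contributions, because the substitutions disable both.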